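How much can a relative number hide? Certain drugs trap topoisomerases on broken DNA, and we quote the dose giving half the maximum breakage. A resistant enzyme can score normally even though its maximum has nearly vanished, because it is judged against itself.

Or take cells given CHIR99021, which somehow depletes the kinase GSK3β. The phosphorylated fraction can climb with no extra phosphorylated protein, simply because the total shrinks. In both cases, you need the unscaled quantities to know what happened.

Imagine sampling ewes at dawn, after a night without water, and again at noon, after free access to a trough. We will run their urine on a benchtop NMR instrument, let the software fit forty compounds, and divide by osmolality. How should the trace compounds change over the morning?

Once again we are scaling to something that won't stay put. Noon osmolality is our depleted kinase, and a trace peak may be like that vanishing breakage, with hardly anything there behind a respectable number. If the software fits similar noise at both times while osmolality falls fourfold, expect a fourfold rise. You could mistake a drink for a daily rhythm. Whether these particular peaks sink into noise needs checking.

So a compound gets divided only once you know that it is measurable in the thinnest urine and that its concentration goes with osmolality. Open the noon spectra and examine the fits, because good dawn peaks aren't enough. Count values under the quantification limit at each time, and drop compounds that broadly fail. For the rest, plot raw concentration against osmolality logarithmically, checking dawn and noon separately too. Normalise slopes near one, and keep level ones out of that table.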